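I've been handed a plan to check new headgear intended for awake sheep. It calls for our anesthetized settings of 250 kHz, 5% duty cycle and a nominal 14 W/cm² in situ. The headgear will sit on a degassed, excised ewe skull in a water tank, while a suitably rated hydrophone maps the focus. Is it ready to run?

An anesthetized dose in equipment meant for conscious animals catches my eye, since a setting that spares tissue may still upset a subject able to respond. Most awake sheep shake their heads or move suddenly at this intensity, and have to be titrated down to around a third.

Whatever causes those reactions, they require a living animal, and this beam passes through only water and bare bone. Nothing in the tank can flinch.

I'll run it as written, at the full setting. I'll map the focus in free water, add the skull, and repeat at the same drive, reporting the focal shift and the ratio of peak intensities.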